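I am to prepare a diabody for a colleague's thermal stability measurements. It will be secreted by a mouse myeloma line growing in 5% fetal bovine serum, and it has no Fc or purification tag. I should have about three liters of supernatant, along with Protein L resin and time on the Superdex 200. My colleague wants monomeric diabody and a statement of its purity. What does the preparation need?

The serum is what makes me pause. My instinct is to capture, run size exclusion and accept a single peak, because the charts say Protein L doesn't bind bovine immunoglobulin. But one tandem scFv captured from bovine plasma comes with bovine IgG, albumin–product complexes and bovine kappa chain. The kappa species runs at about 50 kDa on nonreducing gels and stays with that 57 kDa monomer through size exclusion. In that system, passing the eluate over Protein G removes most IgG, size exclusion reduces albumin, and some kappa chain remains.

I have a different fragment in culture medium, where this behavior isn't established. A small portion of eluate will tell me whether the extra column is worthwhile.

First I'll clarify the supernatant, load it on Protein L, wash and elute with acid. I'll neutralize promptly and exchange into phosphate-buffered saline at pH 7.2.

Next I'll set aside an untreated sample and pass a small portion over Protein G equilibrated in the same buffer. The flow-through is the fraction to keep, since the aim is for the resin to hold IgG while the diabody goes past.

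Then comes the comparison that decides things. I'll measure both bovine IgG and diabody in the untreated sample and the flow-through, matched for dilution. Otherwise, added buffer could look like IgG removal. I need the diabody measurement because some fragments bind Protein G even without an Fc.

Whichever way that goes, the last column will be Superdex 200. I'll examine the pooled peak on a nonreducing gel and blot for bovine kappa chain, so that my purity statement rests on more than peak shape.

If IgG falls and the diabody comes through, the whole eluate goes over Protein G before size exclusion. If either condition fails, I'll leave Protein G out.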